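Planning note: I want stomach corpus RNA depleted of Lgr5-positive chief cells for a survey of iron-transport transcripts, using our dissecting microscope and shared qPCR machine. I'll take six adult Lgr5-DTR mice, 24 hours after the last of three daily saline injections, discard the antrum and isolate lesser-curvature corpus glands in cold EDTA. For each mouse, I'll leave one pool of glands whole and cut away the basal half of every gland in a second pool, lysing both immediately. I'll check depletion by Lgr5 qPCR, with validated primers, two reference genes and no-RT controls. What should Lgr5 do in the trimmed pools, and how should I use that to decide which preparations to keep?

These mice receive only saline, so the diphtheria toxin receptor ablates nothing and all the depletion comes from my cut. In uninjured adult corpus, Lgr5 is concentrated in a subset of chief cells at the gland base, particularly along the lesser curvature. Removing the basal half should take those cells with it, so Lgr5 should fall sharply relative to the whole glands from the same mouse.

Could a correctly trimmed pool still express it and make me discard good material? Injury might induce Lgr5 higher in the gland, but I have given no toxin or tamoxifen, and saline injections should not damage the mucosa. Cold isolation and immediate lysis leave little opportunity for new transcription. Antral glands have their own Lgr5-positive cells, but I am discarding the antrum. Substantial residual signal would therefore most plausibly mean retained bases or stray basal fragments.

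Could I instead see depletion that isn't there? Lgr5 is a low-abundance transcript, and trimmed pools will contain less RNA, so a non-detect means little if the input is tiny. However, the paired whole pool shows how far above the detection limit I start, and the two reference genes show how much input I have lost. Modest shifts in those references with cell composition would not imitate a large drop, and the no-RT controls cover genomic DNA.

I see little risk of this check misleading me, so I'll go ahead as planned. I'll keep pairs in which Lgr5 is clearly measurable in whole glands and strongly reduced after normalisation, or undetectable despite adequate input, in trimmed glands. About tenfold, or 3.3 normalised cycles, is a reasonable working cutoff, though that number is my own choice. Trimmed pools that fall clearly short of it I'll reject as incompletely depleted.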